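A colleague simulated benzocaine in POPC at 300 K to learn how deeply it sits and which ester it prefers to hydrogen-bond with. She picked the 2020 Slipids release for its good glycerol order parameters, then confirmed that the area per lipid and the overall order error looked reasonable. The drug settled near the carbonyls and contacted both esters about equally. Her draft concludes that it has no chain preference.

The equal contacts could come from the parameters. This release puts both esters at one depth and makes the sn-1 order error about fourfold larger, which neither of her checks reveals. She should run drug-free bilayers with both releases, compare each chain's order with NMR, and look for sn-1 C2 or C3 hydrogen pairs differing by over 0.02. She should also confirm that the sn-1 ester lies nearer the center than sn-2, beyond block-averaged uncertainty. Expect these tests to favor the original. The effect on benzocaine is unestablished, so her conclusion needs drug runs with both.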